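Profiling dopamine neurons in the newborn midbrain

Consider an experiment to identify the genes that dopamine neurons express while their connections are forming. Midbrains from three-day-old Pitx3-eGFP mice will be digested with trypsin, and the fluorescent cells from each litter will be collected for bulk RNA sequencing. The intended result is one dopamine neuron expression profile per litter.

A bulk library conceals which cells went into it, so identity must be checked beforehand. In adult heterozygotes prepared with papain, cells low in dopamine transporter (Dat, or Slc6a3) can be the majority of those sequenced, although tissue estimates are around a tenth. About half of these sorted cells lack dopamine markers. For pups and trypsin, this is a problem to look for, and the adult fractions cannot serve as corrections.

Apply the same Th and Slc6a3 mRNA stain to some sorted cells and to sections from pups of equal age. Score all cells containing GFP protein, including double negatives, and take any proportions from the sections. When Th-negative cells are scarce in the sort, pool it and report its purity. Otherwise, try collecting cells positive for both GFP and a Dat-Cre-driven red reporter.

Is that certain to work? No. The combined sort is not established, and selecting Dat-high cells omits Dat-low dopamine neurons. Stain the double-positive fraction too, and use it if it is clean and matches the target. Failing that, sequence single cells and pool the Th-expressing clusters.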